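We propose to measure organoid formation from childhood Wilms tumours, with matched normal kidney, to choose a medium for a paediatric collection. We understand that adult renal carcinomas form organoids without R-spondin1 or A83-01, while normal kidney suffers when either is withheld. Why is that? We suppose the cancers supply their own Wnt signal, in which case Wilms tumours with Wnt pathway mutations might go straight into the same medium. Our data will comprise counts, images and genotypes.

Basis of the analysis. Common adult renal cell carcinomas do form organoids without R-spondin1 or A83-01, and nearly all require EGF. Separately cultured normal kidney grows less when either of the first two is omitted. One possible reason is that normal cells depend on Wnt and other niche signals that the tumours have stopped needing, but this has not been demonstrated. We will therefore not assign media by Wnt genotype. Childhood tumours need their own requirements measured.

Samples. Each tumour-rich specimen will have a portion reserved to identify a mutation or copy number change absent from its matched normal kidney. Both tissues will be plated at 20,000 cells per 40 µL dome in over 75% Matrigel, with 10 µM Y-27632 from digestion until day 7.

Conditions. Tumour and normal cultures will run side by side in rich medium and with each factor withdrawn singly, including EGF, R-spondin1, A83-01, Noggin, FGF10 and SB202190.

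Primary comparison. On day 14, we will divide the count in each withdrawal by the rich medium count for the same donor and tissue, and review morphology. An omission is selective when the tumour ratio stays near one while the normal ratio falls. If both stay near one, the factor is merely dispensable. If the tumour ratio falls, the factor stays. The normal arm is essential, because the first two outcomes look identical in tumour data.

Confirmation. Tolerated omissions will be combined and followed over several passages. Separate cultures do not show that normal overgrowth is prevented in a mixture, so we will compare marker levels with parent tissue at passage two or three. A fading marker will prompt an attempt at recovery from purer tissue or individually genotyped organoids.

Decision. If growth and markers persist without R-spondin1 and A83-01, the collection will omit both from first plating. Any factor whose removal impairs the tumours, as EGF removal does in adults, will remain in the recipe.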